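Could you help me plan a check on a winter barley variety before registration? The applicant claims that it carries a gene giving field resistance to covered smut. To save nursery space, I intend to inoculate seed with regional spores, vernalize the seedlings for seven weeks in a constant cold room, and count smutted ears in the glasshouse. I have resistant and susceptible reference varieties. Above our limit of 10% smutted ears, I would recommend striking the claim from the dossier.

Reserve some nursery space, because the claim concerns the field. In wheat common bunt, a regime like yours makes several genes fail a cutoff that they pass outdoors against the same spores, perhaps by favoring infection and weakening those genes. Reference varieties still behave as expected. Whether your barley test shares this problem needs a direct check.

Inoculate the candidate and both references from a single spore batch. Put part of the seed through your indoor procedure, and sow the rest locally in autumn in randomized, replicated plots, keeping plant numbers similar. Score ears the same way in both places, confirm that the susceptible reference is heavily smutted, and compare each variety's two verdicts at 10%.

Two passes support the claim under the conditions tested, while a field failure counts against it. Matching verdicts also justify checking this resistance indoors in future. If the candidate fails only in the glasshouse, my inclination is to give the plots more weight. In that event, leave the claim pending and order a second field season before ruling.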